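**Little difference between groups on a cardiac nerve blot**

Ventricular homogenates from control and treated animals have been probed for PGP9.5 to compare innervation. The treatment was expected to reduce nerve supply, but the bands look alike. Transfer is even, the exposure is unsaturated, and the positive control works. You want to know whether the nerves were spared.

This blot cannot tell you. Heart muscle cells also produce PGP9.5 (UCHL1), accounting for roughly three quarters of it in healthy mice, although that estimate is provisional. Their contribution can conceal substantial nerve loss, and changing the loading control will not help.

Co-stain matched sections for PGP9.5, a myocyte marker and an independent nerve marker. For each heart, divide the area of fibers outside myocytes by myocardial area. If you have only lysate, normalize tyrosine hydroxylase to total protein and describe it as sympathetic marker abundance.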